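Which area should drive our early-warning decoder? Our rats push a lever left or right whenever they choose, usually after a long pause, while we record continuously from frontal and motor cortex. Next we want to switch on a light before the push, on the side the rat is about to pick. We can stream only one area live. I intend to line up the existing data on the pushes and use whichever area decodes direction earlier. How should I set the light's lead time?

Such curves arise by selecting activity that ended in a push, omitting similar activity that led nowhere. A slowly changing area then decodes earlier through memory alone, even if it forecasts nothing.

Instead, sample past-only windows regularly throughout the pauses. Predict left, right or nothing within several horizons, keeping natural frequencies. Choose the area and lead time by held-out log-loss improvement, scoring direction separately from timing. Possibly neither will qualify.

Compare any push-aligned curve with simulations having that area's dynamics and randomly gated pushes. Shuffled labels cannot provide this check.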